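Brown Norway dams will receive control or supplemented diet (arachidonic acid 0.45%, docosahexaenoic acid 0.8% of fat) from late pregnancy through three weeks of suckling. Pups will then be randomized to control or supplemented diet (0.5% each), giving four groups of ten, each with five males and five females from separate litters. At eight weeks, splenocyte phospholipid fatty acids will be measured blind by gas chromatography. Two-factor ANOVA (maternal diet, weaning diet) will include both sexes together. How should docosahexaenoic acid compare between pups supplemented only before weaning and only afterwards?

Let's draw the two timelines. One group receives extra docosahexaenoic acid (DHA) through the placenta and milk, then spends five weeks on control diet. The other starts without the supplement and eats it for the five weeks leading up to sampling.

Phospholipid fatty acid analysis is classically applied to material such as plasma, red cells and liver. It relies on having enough extractable membrane lipid, and it reflects recent diet only if that lipid turns over. Splenocytes meet both conditions. A rat spleen supplies plenty of cells, their phospholipids are remodelled over days to weeks, and the lymphocyte population expands greatly after weaning.

We should still ask whether early DHA could linger, as it does in brain. To erase the difference, retained or recycled DHA would have to rival five weeks of continuing intake. The maternal supplement is richer, at 0.8% against 0.5%, but the pups grow roughly four- to fivefold between three and eight weeks, and they have little fat at weaning to serve as a reservoir. Dilution and turnover together should leave only a small residue.

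We might also wonder whether the accompanying arachidonic acid, or the pups' own DHA synthesis, could mask the later supplement. Competition for phospholipid positions and synthesis from dietary alpha-linolenic acid may limit the rise, but preformed DHA is incorporated efficiently, and a roughly equal supply of arachidonic acid should not prevent that. Females may run somewhat higher in DHA, but the sexes are balanced, so pooling them adds scatter without favouring either group.

We therefore expect splenocyte phospholipid DHA to be higher in pups supplemented only after weaning. Those supplemented only beforehand should be close to the never-supplemented controls, while the later-supplemented pups should resemble those supplemented throughout. The ANOVA should show a clear weaning diet effect, with little or no remaining maternal diet effect.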